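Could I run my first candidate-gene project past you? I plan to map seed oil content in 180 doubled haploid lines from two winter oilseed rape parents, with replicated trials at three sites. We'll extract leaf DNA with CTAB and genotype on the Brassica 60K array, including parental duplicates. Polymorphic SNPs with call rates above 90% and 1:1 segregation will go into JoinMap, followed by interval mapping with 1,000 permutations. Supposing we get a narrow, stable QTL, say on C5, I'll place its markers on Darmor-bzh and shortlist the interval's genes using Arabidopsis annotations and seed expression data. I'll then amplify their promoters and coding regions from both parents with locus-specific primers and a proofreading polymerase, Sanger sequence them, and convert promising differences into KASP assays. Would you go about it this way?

Let us imagine the causal difference in one parent and see whether it reaches your KASP assay. It segregates among 180 doubled haploids, and three replicated sites should reveal a reasonably large effect on oil. CTAB extraction is suitable, and permutations give a sensible threshold. Array probes can confuse the similar A and C subgenomes, but segregation filtering and linkage mapping should catch most resulting errors.

Suppose, though, that the difference is a missing or extra gene. Oilseed rape commonly carries deletions, insertions and exchanges in which a segment of one subgenome replaces its counterpart, such as A5 replacing C5. Markers within a missing segment could fail in roughly half the lines, so the call-rate filter would discard them. Flanking markers would probably still find the QTL, leaving us with a convincing peak and no warning about its nature.

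We then move onto Darmor-bzh, and here the cause can disappear altogether. Our shortlist contains only genes assembled at that position in that cultivar. A gene carried by either parent but absent from the reference never becomes a candidate. Darmor-bzh being a winter type helps, but does not ensure shared gene content, however narrow the interval.

Sanger sequencing cannot rescue this, because we only read what we chose to amplify. A deletion looks like a failed PCR, while an extra copy may give a perfectly normal trace. Meanwhile, we would find ordinary SNPs in plausible neighbouring genes, and their KASP assays would track oil content through linkage alone. We could therefore obtain useful markers while backing the wrong gene.

I would keep the mapping and make one change: before shortlisting, sequence both parents with long reads and compare their assembled intervals, including the homoeologous region, for gene content and copy number. We can then choose candidates and primers from the parents' own sequences. I cannot say that structural variation underlies this QTL, but I am fairly confident the risk justifies checking.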